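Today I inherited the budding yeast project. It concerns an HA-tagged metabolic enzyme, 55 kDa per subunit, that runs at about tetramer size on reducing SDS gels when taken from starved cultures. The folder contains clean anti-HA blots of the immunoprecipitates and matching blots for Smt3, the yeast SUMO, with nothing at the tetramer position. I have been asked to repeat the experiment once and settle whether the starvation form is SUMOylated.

An exact repeat would leave me no wiser. If four subunits stay together in SDS, enough structure may persist on the membrane to conceal Smt3. Good HA staining only tells me that HA is reachable. I have to take the tetramer apart and ask the question of its subunits.

I will lyse and immunoprecipitate with NEM so that SUMO proteases cannot strip the enzyme, then make five equal aliquots of washed beads. One gets the old preparation. The other four go into reducing 2× SDS loading buffer (125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue) for 5, 15, 30 or 60 minutes at 95°C. Those times are only first guesses. Should the enzyme break down or clump, I will go cooler and longer.

The HA blot comes first, because everything depends on real conversion. I want the shortest incubation that removes almost all tetramer while building up the 55 kDa band. An emptier lane could just mean that I destroyed the sample.

Then I will put that aliquot next to the old preparation and probe for HA and Smt3, including a known SUMOylated protein as a control. A subunit with one Smt3 should run near 70–75 kDa and react with both antibodies. If that band grows as the tetramer disappears, masking is a good explanation. If it is already strong in the old preparation, free modified subunits are confusing matters, and I will need to isolate the tetramer first.

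For specificity, I will treat a parallel pull-down with the SUMO protease Ulp1 after washing out the NEM and before heating. An acceptor-lysine mutant is another option, although it might never form tetramers.

Support for this kind of masking is narrow, and my enzyme may really lack Smt3. I can only take a blank seriously once I have both recovered monomer and a working control.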